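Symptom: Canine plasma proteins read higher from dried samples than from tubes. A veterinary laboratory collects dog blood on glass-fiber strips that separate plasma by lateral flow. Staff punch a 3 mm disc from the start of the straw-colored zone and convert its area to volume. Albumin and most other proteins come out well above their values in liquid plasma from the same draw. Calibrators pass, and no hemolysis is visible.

Suspect the punch position. Membrane adjoining the red cells can give almost double the protein per area, even without hemolysis, while recovery farther along falls only gradually.

Stop punching. Measure from the red-cell edge, discard the first 5 mm, and extract the full-width piece from 5 to 20 mm. If replicates still shift as a whole, multiply each response by (mean total protein across strips / this strip's total protein), retaining the originals. This window comes from limited human data, so confirm it with consecutive 5 mm sections of canine strips.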